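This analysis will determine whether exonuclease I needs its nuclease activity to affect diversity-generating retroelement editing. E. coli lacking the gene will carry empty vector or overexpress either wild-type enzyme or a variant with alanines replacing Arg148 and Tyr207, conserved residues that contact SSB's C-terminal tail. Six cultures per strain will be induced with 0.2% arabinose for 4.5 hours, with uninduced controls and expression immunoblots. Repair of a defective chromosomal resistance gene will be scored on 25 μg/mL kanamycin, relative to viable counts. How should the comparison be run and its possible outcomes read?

As designed, the comparison tests whether exonuclease I needs to bind SSB. It cannot establish whether nuclease activity is required, so an active-site mutant must be added.

Arg148 and Tyr207 help form the docking site for SSB's tail, which is separate from the catalytic centre. Replacing them should weaken recruitment and stimulation by SSB while leaving an enzyme that still degrades single-stranded DNA. The remaining activity is likely to be substantial, and overexpression could compensate for poor recruitment. The variant could therefore match wild type precisely because it is still destroying cDNA, and calling it inactive would lead to the wrong conclusion.

We will add a fourth strain with alanines replacing the metal-binding residues Asp15 and Glu17, and confirm that the purified protein fails to degrade a single-stranded oligonucleotide. All four strains will have six cultures under the same induction conditions. Resistant colonies per viable cell will be compared on a log scale, with the culture as the replicate and ratios reported with confidence intervals. Immunoblots should show comparable soluble protein, and uninduced cultures will establish the background. Wild-type enzyme must first shift editing relative to empty vector, presumably downwards, for either variant to be interpretable.

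If the catalytic mutant is well expressed but resembles empty vector, nuclease activity is required. If it matches wild type, degradation is dispensable at this expression level, suggesting that the protein acts by occupying DNA ends or sequestering SSB. An intermediate result would suggest both contributions. Any apparent noncatalytic effect should be checked at near-native expression before being treated as the enzyme's normal role.

The Arg148/Tyr207 variant will be read separately. Loss of its effect would implicate SSB binding, whereas a wild-type effect would mean only that normal SSB binding is unnecessary when the enzyme is abundant.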